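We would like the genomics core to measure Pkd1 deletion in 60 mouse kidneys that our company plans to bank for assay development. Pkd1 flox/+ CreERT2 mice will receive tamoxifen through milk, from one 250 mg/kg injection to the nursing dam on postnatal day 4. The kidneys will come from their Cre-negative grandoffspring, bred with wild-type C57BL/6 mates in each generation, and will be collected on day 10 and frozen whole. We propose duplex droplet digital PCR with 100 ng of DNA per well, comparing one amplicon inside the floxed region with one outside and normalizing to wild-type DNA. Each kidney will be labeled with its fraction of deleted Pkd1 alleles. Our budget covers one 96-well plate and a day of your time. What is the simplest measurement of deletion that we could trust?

What could the deleted fraction be in these kidneys? Tamoxifen reaches the grandparents as pups and can make their tissues mosaic. But the kidneys come from animals two generations later, with neither Cre nor tamoxifen. They can inherit a deletion only through an egg or sperm, which puts it in every cell. With one wild-type parent, each pup should have either 0% or 50% deleted alleles.

Could I still get intermediate values? Tamoxifen will not persist through two generations, and a grandparent's mosaicism cannot pass through a single gamete. A Cre-positive mother might deposit CreERT2 in the egg, but without ligand I consider that a remote risk. Kidney cell composition cannot matter when all cells share a genotype.

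How many carriers should I expect? Without selection of breeders, the original floxed chromosome reaches 1/2 × 1/2 = 1/4 of grandoffspring, or 60/4 = 15 on average. Only some of those, possibly none, will carry it deleted, depending on germline Cre expression and exposure through milk.

Would the droplet assay work? At about 3 pg per haploid genome, 100,000 pg/3 gives 33,000 copies, and 33,000/20,000 droplets is about 1.7 per droplet, which is within range. But it would be an expensive way to genotype, and a reading such as 4% could put measurement noise on a label as though it were biology.

What would I run, then? I would use ordinary endpoint genotyping PCR that distinguishes the wild-type allele, the intact floxed allele and the deletion junction. Tail tissue taken at collection lets the kidneys stay whole, and the wild-type band confirms amplification in every sample. All 60 fit on one plate with known deleted, flox/+, wild-type and no-template controls. I would label each kidney by genotype, as 0% or 50%, and I am very confident of those two classes, expecting mostly zeros.

If you need graded deletion for assay development, bank kidneys from the tamoxifen-exposed Cre-positive mice instead.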